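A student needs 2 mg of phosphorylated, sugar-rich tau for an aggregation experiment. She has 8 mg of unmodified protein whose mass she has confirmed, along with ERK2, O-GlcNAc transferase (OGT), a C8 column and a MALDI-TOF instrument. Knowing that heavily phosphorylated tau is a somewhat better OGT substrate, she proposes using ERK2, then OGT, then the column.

**What does her proposal sacrifice?** It sacrifices enrichment for only about 1.4-fold more glycosylation. C8 does not detectably enrich glycosylated tau after phosphorylation, probably because mixed phosphoforms conceal the retention difference.

**What should she do instead?** She should glycosylate first, collect narrow C8 fractions and pool those richest in sugar, calculated as mass gain divided by 203 Da. She should desalt and recycle the others through OGT and C8, then phosphorylate the combined, desalted pools.

**Will phosphorylation suffer?** The total will barely change, although sites beside the sugar may be less occupied.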